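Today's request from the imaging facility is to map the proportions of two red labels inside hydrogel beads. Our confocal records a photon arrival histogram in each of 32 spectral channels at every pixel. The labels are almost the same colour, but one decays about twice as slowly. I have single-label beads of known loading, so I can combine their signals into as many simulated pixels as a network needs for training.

One scale factor per pixel would let the network lean on tiny colour differences that real beads may not reproduce, and simulated test pixels would hide the resulting bias. I want it reading decay shape. So, after summing background-subtracted, per-concentration references, I will drop a fixed set of dim channels, whose noise would otherwise be amplified, and divide each remaining histogram by its own peak. Measured pixels get the same treatment. This remedy has had little testing, so I will compare both scalings on beads with known double loadings.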